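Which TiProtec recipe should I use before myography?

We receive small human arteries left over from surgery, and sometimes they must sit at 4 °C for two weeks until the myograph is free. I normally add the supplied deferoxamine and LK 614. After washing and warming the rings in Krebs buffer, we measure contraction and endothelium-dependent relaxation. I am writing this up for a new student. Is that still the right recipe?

The standard choice is to include both chelators, and its weak spot is human lung slices refrigerated for three to four weeks and rewarmed in their storage solution. Those can lose much of their metabolic activity without looking any worse on a viability stain.

You are storing arteries, where chelators have an established protective effect against cold injury, so that exception does not apply. Keep your recipe. Have the student add both supplements fresh, store the vessels cold, and wash, warm and check contraction and relaxation just as you do now.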